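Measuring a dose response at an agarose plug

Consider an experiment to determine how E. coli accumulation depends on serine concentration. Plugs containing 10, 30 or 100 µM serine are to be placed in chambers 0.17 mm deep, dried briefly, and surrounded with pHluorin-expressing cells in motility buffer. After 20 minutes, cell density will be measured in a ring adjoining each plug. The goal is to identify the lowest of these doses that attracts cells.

The answer depends above all on the reference, which must consist of swimming cells that are not attracted. Prepare a buffer-only plug with the wild type and, at each dose, a serine plug with a ∆tsr mutant of the same background. This mutant is motile but does not sense serine. Load all chambers equally and calculate

Accumulation = wild-type density beside serine / wild-type density beside buffer.

A non-swimming ∆fliC strain may seem a simpler reference, but it does not form an even carpet. At 20 minutes, a zone bordering the plug is devoid of these cells. With their density as the denominator, even an ineffective dose can appear attractive. The vacancy should not be interpreted as repulsion, nor can pHluorin ratios from it be converted to cellular pH. It is associated with the inability to swim, although the proposal that stagnant liquid keeps the cells away remains unconfirmed.

Report the lowest dose at which wild-type density reproducibly exceeds that of both the buffer control and the ∆tsr control.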